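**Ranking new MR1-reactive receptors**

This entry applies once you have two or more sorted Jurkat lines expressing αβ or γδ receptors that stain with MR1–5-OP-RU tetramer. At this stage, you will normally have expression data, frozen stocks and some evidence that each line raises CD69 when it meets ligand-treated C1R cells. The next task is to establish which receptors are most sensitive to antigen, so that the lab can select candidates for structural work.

Read CD69 after about 4 hours of coculture. This choice matters most, because overnight incubation lets weaker receptors approach the same plateau as stronger ones and can conceal a roughly tenfold difference.

1. **Match the lines.** Check surface CD3 and tetramer binding relative to CD3, since unequal expression or binding complicates the ranking.
2. **Pilot unfamiliar systems at 2, 4, 6 and 20 hours.** Select a time when the strongest line exceeds background but has not levelled off. The default has little evidence behind it, and primary cells or slower readouts need their own time courses.
3. **Treat C1R cells with 0.0001–1 nM 5-OP-RU.** A titration measures the size of a gap, whereas one dose only orders the responses.
4. **Plate 100,000 Jurkat cells with 50,000 C1R cells.** Use triplicates to reveal variation between wells.
5. **Add controls.** Vehicle-treated C1R cells and receptor-negative Jurkat cells define background. Plate-bound anti-CD3 tests each line's general ability to signal.
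6. **Stop samples and controls together at 4 hours, or at your piloted time.** An anti-CD3 control left overnight could make a slow line appear normal. A separate 20-hour plate is optional and shows any catching up.
7. **Stain for viability, CD3, CD20 and CD69.** Analyse live, CD20-negative events so that C1R cells do not distort the result.
8. **Record intensity and percentage positive.** Two lines can be almost entirely positive yet differ in brightness.
9. **Calculate the gap.** Divide the weaker receptor's dose by the stronger receptor's dose at an equal response. Require matching anti-CD3 results, or the difference may belong to the cell line.
10. **Investigate ties.** Harvest sooner or assay CD3ζ phosphorylation, because the responses may already have converged.
11. **Map differences if needed.** Exchange variable domains, rejecting chimeras with poor ligand binding or anti-CD3 responses, since those defects would confound the comparison.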